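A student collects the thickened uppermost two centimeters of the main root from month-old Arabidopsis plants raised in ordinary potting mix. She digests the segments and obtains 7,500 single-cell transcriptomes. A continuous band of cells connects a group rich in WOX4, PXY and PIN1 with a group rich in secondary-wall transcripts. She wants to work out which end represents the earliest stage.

Each cell is measured once, so similarity gives an order but no direction. Direction must come from knowing the identity of one end.

Let m(k) be the mean cambial marker score of cluster k. The usual rule chooses as origin the k with the largest m(k). This finds the progenitors provided that they were captured and that no differentiated population outscores them.

Both conditions can fail in peeled poplar stems. Most initials leave with the bark, while ray parenchyma stays and expresses the same markers. The maximum can then fall on an endpoint, and microdissected ray, vessel and fiber transcriptomes are needed to establish identities first.

Here the segments include the cambium, and ordinarily grown Arabidopsis forms no rays. No ray cluster enters the comparison, so the usual rule applies. She should set pseudotime to zero in the marker-rich group and measure graph distance from it.

Because experience with these markers varies among laboratories, she should test what this reasoning predicts: meristem gene scores should fall along the band as wall scores rise.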